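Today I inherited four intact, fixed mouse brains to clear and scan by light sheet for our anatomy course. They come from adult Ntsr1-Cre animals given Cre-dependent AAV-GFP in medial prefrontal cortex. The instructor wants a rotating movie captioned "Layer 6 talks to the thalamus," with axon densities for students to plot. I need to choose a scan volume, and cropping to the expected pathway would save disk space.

The word "prefrontal" on the tubes stops me from cropping. This line earned its layer 6 reputation in primary cortex, and prefrontal reports conflict. GN220 can mark a small layer 5a population with dense accumbens axons and nothing in layer 6. A line listed as GN209 marks mostly layer 6 corticothalamic neurons, with a scattering in layer 5. Nobody has tested whether the founder is responsible, so I will look up our line and still check the tissue.

Before clearing everything, I will section one brain and counterstain it. Cells between the calbindin and Ctip2 bands are in layer 5a, while those in the FoxP2 band are in layer 6.

I will immunolabel GFP in all four brains to recover thin fibers, and my scans must include both accumbens and thalamus. A cropped scan could make a good injection look empty. If the thalamus is blank, I will count labeled cell bodies before concluding anything.

The students can divide axon length by imaged volume and compare targets within each brain. The caption can wait until then.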